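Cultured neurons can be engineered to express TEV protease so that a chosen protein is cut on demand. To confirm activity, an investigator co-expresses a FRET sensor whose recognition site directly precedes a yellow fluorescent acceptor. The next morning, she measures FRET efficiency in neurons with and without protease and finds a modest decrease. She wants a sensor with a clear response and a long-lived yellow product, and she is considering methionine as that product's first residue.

Overnight expression does not guarantee cleavage beside a folded domain. Dividing FRET efficiency with protease by efficiency without it estimates the uncut fraction. When that fraction is large, methionine after the cut can almost eliminate cleavage, despite being tolerated in vitro. The better design retains glycine and places a charged spacer of about ten residues before the acceptor, which can allow nearly complete cutting while preserving the product. Because evidence across cell types is thin, both designs should be compared in neurons at the same subsaturating protease dose.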